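Skimming the beta-spectrin work, I'd have decided that a fragment lacking the first domain hardly binds its partner because it lacks the necessary parts. Wrong: remove one more helix and it binds strongly in yeast. That helix probably covers the site.

Talin is similarly awkward. It folds onto itself, and losing a genuine binding domain can make it capture more partner, possibly by uncovering other sites. In both, the outcome of a cut depends on what the leftover pieces do.

Now for my own job.

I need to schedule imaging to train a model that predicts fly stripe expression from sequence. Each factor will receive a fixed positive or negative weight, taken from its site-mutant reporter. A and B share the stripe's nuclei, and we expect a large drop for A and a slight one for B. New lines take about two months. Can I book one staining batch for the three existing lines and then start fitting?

Fixed weights assume that each piece contributes the same whatever else is missing. A piece that inhibits only after another is removed breaks that assumption. My B sites could be like spectrin's helix, and, as with talin, the first cut could change what the rest does. Both weights would come out positive, and the model would predict silence for sequences that actually express. More embryos wouldn't expose that.

I'll order the double mutant now and move the batch back two months, so all four lines share a staining and reference. Then I'll calculate B's effect twice, as B mutant minus wild type and double minus A mutant. If the first is slightly negative and the second clearly positive, I must model B as a repressor that A blocks. Neither gets a sign before that comparison.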